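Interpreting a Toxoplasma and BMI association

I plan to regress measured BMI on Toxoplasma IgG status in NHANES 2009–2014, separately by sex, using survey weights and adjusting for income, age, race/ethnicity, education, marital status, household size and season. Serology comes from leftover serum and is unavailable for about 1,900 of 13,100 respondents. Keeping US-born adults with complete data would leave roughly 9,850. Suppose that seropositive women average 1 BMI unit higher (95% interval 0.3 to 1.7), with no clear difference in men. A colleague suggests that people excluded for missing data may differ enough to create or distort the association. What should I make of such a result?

Survey-weighted regression was built for samples with known inclusion probabilities. A leftover-serum subset adds a selection step, so the method relies on that step not depending jointly on BMI and infection after adjustment. Excluded people merely being heavier, poorer or older would not generally create an association. Serum availability mostly reflects consent, draw success and volume used in other tests. Obesity can make a draw harder, but there is little reason for that to differ by a usually silent infection.

The size required is also demanding. About 15% lack serology. If the share among women is similar, cancelling a 1-unit difference would require seropositive women in the missing group to be roughly 6 BMI units lighter than their seronegative counterparts, assuming similar seroprevalence. Even treating the whole excluded quarter as missing would require a reversal of roughly 3 units, and that overstates the problem because restricting to US-born adults defines the population. Modest distortion is possible, but wholesale creation is unlikely. Comparing included with excluded respondents and reweighting for inclusion would be a proportionate check.

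The result should be read as a modest adjusted association among US-born women, about 1 BMI unit with a plausible range of 0.3 to 1.7, which missing data are unlikely to explain. As a cross-sectional finding, it does not establish that infection causes weight gain, and calling it specific to women would require a sex-by-serostatus interaction test.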